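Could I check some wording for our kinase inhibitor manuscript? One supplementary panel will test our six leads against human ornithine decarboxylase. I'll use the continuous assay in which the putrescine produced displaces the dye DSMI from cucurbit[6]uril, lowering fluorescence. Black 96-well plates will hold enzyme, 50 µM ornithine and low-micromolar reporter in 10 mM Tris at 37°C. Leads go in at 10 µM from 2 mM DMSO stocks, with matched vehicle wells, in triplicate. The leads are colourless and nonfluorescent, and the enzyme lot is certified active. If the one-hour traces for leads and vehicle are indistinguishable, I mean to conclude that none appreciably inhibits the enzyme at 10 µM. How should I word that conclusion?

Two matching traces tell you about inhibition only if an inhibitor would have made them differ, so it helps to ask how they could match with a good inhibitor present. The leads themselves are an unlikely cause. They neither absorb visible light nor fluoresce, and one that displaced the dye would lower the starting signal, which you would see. Could something present in every well displace it instead? That would leave no offset to notice. Going from 2 mM to 10 µM brings in 0.5% DMSO, which is about 70 mM against a low-micromolar reporter. Cucurbit[6]uril can take up small neutral molecules, and at that excess even feeble binding would compete with DSMI. With the dye already out, putrescine would have little left to displace, and active and inhibited wells would look alike. Matching the vehicle would just spread the loss evenly.

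The concentrations justify the suspicion, but the severity had to be measured, and the evidence so far is limited: 0.5% DMSO tends to remove most of the signal, and interference becomes negligible at around 0.005%. Titrating DMSO into enzyme-free reporter would show your own limit.

I would write no conclusion about inhibition from those traces, as the assay risks being nearly blind. Run the enzyme reactions without reporter, then dilute timed aliquots 100-fold into it. Check with solvent-matched putrescine standards that the diluted product is measurable, since at most 0.5 µM will remain and you may need more substrate and enzyme.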